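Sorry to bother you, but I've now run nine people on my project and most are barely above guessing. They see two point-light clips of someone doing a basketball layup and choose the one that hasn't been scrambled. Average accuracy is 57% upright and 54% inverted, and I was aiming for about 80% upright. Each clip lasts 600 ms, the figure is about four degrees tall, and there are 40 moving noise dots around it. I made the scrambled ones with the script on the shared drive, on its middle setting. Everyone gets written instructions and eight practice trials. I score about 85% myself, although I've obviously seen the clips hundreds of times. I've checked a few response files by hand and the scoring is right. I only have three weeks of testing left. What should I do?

Pause testing for a day or two and make the task easier. Most likely, 600 ms in 40 noise dots is too hard for newcomers with eight practice trials, and your 85% reflects knowing the clips.

1. Find the cause with two or three fresh people. Show them labelled, noise-free examples, then run 30 upright trials each with 0, 10 and 20 noise dots. If they score 90% or more without noise, the clips are fine, and you can use the level closest to 80%.
2. If they struggle even without noise, the middle setting probably leaves the foils too human, so use full scrambling. If that isn't enough, show the whole layup, around 1 to 1.5 seconds. Also check whether the script shifts whole limbs in time, since intact limbs can keep foils looking human and hide the inversion cost. If so, pilot giving each limb's three joints different time offsets.
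3. Either way, give everyone those examples and 30 to 40 practice trials with feedback, covering both orientations and gradually adding noise.
4. Try the final version on three more newcomers. If upright accuracy is around 75 to 85%, freeze the settings. If people vary widely, set each person's noise with a three-down, one-up staircase on upright trials, which targets 79%, and use that level for both orientations.

If it isn't working by day three, go with longer, fully scrambled clips without noise, and record response times too. Treat your nine as a pilot, tell your supervisor about the change, and start booking next week's participants now.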